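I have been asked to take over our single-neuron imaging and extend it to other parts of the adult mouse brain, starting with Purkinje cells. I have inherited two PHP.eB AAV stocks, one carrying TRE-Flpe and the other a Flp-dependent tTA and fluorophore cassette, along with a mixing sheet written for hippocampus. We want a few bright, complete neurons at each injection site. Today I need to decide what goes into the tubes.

I cannot simply copy that sheet, because leaky Flpe starts the feedback loop more readily in some cell types than others. Purkinje cells need roughly 30–300 times more driver than hippocampus, so I will start near one driver genome per 30 amplifier genomes. That value is thinly supported, so I will also try 1:10 and 1:100 and look for separable arbors at three weeks. Activation falls nonlinearly with genomes per cell, which makes diluting everything risky. I will hold the amplifier stock at 60% of the mixture and vary only the driver.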